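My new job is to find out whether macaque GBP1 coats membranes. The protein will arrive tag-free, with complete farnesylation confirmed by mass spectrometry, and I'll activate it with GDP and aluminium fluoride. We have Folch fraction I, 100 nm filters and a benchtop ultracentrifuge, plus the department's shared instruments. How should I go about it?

A missing lipid anchor would be anyone's first fear, but the mass spectrum covers that.

What bothers me is asking a general question of a single membrane, when the protein may also pack its anchors against each other. Where self-assembly competes, one surface can lose although another would win. A pellet could then make me claim binding falsely, while bare vesicles could make me deny it altogether.

Human GBP1 shows the danger. It can form mostly free, sedimentable discs and stacks beside Folch, even with extra phosphatidylserine or PI(4,5)P2, yet binds brain polar extract or Folch containing 25% cholesterol. With the cause unknown and labs disagreeing, I can only suspect this of the macaque protein.

So I'll compare Folch, Folch with cholesterol and polar extract at 0.5 mg/ml, plus no lipid, starting with 10 µM protein. Human GBP1 on polar extract should provide a positive control. I'll follow FRET between Alexa Fluor 488 on the protein and 0.5% rhodamine-PE, and accept coating where a rise on activation coincides with fringed vesicles in negative stain.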